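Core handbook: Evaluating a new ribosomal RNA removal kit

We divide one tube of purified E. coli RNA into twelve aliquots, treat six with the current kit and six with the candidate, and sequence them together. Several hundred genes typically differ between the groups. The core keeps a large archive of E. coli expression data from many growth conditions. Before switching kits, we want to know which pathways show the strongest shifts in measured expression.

1. Confirm on the sample sheet that all aliquots came from one extraction, since this determines the ranking. When living cultures respond to a treatment, genes with wide regulatory ranges tend to dominate, and regressing out that plasticity can reveal constrained pathways. Here the treatment follows purification, so no gene can respond. Ordinary fold changes are appropriate, and the archive is not needed.
2. Exclude ribosomal RNA reads and filter genes with very low counts. Depletion efficiency should be reported separately, and sparse counts give unstable ratios.
3. Compare kits in DESeq2 and shrink the log2 fold changes. The aliquots are technical replicates, which suits a question about sample processing.
4. Sort genes by those values and run preranked gene set enrichment at adjusted P < 0.1. This identifies pathways whose transcripts are consistently recovered better or worse.
5. Inspect the leading genes for shared features, such as length or similarity to the depletion probes, because these may explain the shifts.
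6. Report affected pathways with their fold changes, so users can judge whether to finish ongoing projects with the current kit.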